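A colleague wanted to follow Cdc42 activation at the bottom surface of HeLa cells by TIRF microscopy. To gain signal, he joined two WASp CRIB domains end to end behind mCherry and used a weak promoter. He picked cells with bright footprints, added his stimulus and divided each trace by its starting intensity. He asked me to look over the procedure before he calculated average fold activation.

Those starting footprints may already be loaded with sensor. Directly repeated WASp CRIBs occupy the plasma membrane without stimulation, even under a weak promoter, which would inflate his denominator and probably shrink the response. He should move mCherry between the domains or attach one CRIB to dimericTomato. Both partly prevent prelocalization and relocate better than a lone domain. Since the evidence for prelocalization is qualitative and from one construct, he should compare resting confocal sections with free fluorescent protein, discard strongly rimmed designs, and then return to TIRF.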